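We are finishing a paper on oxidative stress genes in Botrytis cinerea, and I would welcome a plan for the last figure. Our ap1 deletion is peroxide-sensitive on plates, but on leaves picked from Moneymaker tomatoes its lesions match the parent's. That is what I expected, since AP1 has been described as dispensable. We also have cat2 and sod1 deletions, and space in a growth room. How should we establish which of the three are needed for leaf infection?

The apparent importance of a detoxification gene depends on the leaf used to test it. Picked tomato leaves tend to understate it, and an ap1 mutant that seems normal there can be attenuated on other hosts. I would hold back the word "dispensable" and build the figure as follows.

First verify agreement between independent transformants, and normal unstressed germination and growth.

Then challenge tomato and attached bean, Nicotiana benthamiana and Arabidopsis with every strain together. This parallel comparison matters most. Keep the whole panel, because Arabidopsis alone could also miss AP1. Plan three runs, each with five plants per host and three or more sites per strain on each plant.

Use 100,000 conidia/mL, ungerminated, as six hours of pregermination makes them considerably more tolerant of oxidants. For tomato and bean, pipette 20 µL in Gamborg's B5 plus 25 mM glucose. For Arabidopsis, switch to B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, cover 10 µL of bean medium with a spore-bearing water-agar plug.

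Between 48 and 60 hours, note the proportion of sites with lesions. Deduct droplet area from infected area, then scale to the parent's average for that host and run. Analyse strain, host and their interaction, accounting for plant and run, and plot hosts separately if the interaction is supported.

Finally, infect wild-type Arabidopsis beside an RBOHD activation-impaired line, avoiding the knockout with its altered growth and hormones. The parent benefits slightly too, so estimate R = (mutant/parent on impaired plants) / (mutant/parent on wild type) and its confidence interval. R exceeding one implicates the host burst. Expect incomplete rescue.

The evidence ranking these hosts is thin and mixes species with detachment and inoculation format. Adding attached Moneymaker leaves will test detachment. If cat2 stays normal throughout, limit that conclusion to the assays performed.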